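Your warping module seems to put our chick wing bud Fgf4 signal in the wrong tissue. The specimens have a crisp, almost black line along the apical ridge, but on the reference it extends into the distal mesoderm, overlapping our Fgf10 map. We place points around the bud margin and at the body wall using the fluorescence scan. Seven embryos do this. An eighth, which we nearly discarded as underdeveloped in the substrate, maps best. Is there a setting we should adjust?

Overstaining is more likely than a warp setting, and your pale eighth embryo is the best clue. Nearly black precipitate blocks autofluorescence, hiding the very margin where you place points, so ridge signal tends to map into the mesoderm. It also transmits too little light to reconstruct accurately, which can smear the signal.

Overlay the two channels before warping, comparing a dark specimen with the pale one.

1. If the fluorescent outline is dim or missing at the ridge, your landmarks are on a false edge. Remove those points and use unstained dorsal and ventral surfaces nearby, keeping the body wall points.
2. If the signal is already too broad, rescanning in transmission with near-infrared light may help, if available.
3. If both channels look right, try an affine alignment alone. If that keeps the signal narrow, use a stiffer warp and add points away from the plane of the margin. Check that the reference matches in stage, too.

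Stain new embryos more lightly, stopping at several times around the eighth's intensity, or use fluorescent tyramide detection to keep the ridge visible, omitting glutaraldehyde to limit background. Some overlap may remain, since warped maps can't reliably separate touching layers.

For now, use the eighth as your provisional map, and don't interpret the Fgf10 overlap as coexpression or threshold it away. Sectioning one dark bud will confirm whether the precipitate itself is confined to the ridge.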